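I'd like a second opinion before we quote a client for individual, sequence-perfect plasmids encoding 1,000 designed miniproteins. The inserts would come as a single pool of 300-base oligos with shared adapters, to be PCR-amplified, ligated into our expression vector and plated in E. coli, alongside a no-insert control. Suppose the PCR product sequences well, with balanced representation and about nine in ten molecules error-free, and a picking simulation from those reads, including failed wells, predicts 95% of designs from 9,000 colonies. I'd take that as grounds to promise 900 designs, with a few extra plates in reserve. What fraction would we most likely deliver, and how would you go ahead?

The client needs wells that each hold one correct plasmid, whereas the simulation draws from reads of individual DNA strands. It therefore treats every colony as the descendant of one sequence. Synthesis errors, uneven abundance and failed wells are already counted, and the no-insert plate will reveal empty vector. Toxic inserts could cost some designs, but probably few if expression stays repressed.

Even if every colony is pure, though, are the designs present in the proportions I sequenced? Ligation, transformation and plating all come after that measurement. If they make some designs rare, my picks will keep returning the common ones, so 95% is a ceiling.

Reasoning cannot tell me how far below it we would land. There is experimental evidence, though limited, that cloning can badly distort balanced inserts of identical length, sometimes leaving only about half the designs recovered, with little gain from extra plates. That is no universal factor, but I would budget for as few as 500 and would not promise 900.

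Before quoting, I would scrape plates holding far more than 9,000 colonies and sequence the plasmids with minimal amplification, keeping sister plates for picking. A few dozen individual clones would give the error and failure rates, but could not establish coverage.

For each design, the chance of success per pick is its frequency on the plates, times its perfect fraction, times the usable well fraction. Its chance of recovery after N picks is 1 − (1 − that product)^N. I would average this over all 1,000 designs, with undetected ones as zeros, and quote from that curve, pricing in a smaller resynthesized pool to cover any shortfall.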